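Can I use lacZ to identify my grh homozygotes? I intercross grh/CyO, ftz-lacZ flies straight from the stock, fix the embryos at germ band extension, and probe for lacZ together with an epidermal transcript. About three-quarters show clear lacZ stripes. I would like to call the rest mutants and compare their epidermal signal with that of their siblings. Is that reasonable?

Yes, score them in the ordinary way.

There is a setting in which this marker misleads people working on grh. Embryos from homozygous mutant germline clones have no maternal Grh, and they may show no ftz-lacZ stripes even when they carry the balancer. The reason is uncertain, though Grh may support ftz expression. In those embryos, a blank stain does not establish genotype.

Your mothers are heterozygotes taken from the stock, so they put Grh into every egg. Your ratio also fits a working marker. An intercross gives one-quarter grh homozygotes, one-half heterozygotes and one-quarter balancer homozygotes, which means that three-quarters should stain.

Keep to stages at which the stripes are clear, exclude unfertilized or damaged eggs, and call the unstriped embryos grh/grh. Compare them with siblings of the same age from the same staining batch, remembering that the striped group includes balancer homozygotes. Describe your animals as zygotic mutants, since they still received the maternal product. You do not need a new marker or a different cross.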